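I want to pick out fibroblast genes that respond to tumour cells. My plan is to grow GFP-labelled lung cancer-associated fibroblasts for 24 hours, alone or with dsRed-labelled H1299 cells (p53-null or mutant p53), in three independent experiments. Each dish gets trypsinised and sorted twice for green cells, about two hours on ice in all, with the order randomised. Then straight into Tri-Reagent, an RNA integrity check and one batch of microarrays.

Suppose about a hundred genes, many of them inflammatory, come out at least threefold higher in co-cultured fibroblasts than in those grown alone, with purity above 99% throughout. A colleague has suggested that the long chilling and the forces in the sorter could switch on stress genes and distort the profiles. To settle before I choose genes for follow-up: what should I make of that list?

Your colleague's mechanism exists, since trypsinisation and sorting can induce immediate-early and some inflammatory transcripts. However, both sets of fibroblasts get the same handling in random order, so a shared response largely cancels. To create your list, handling would have to affect co-cultured cells at least threefold more across about a hundred genes. Two hours on ice largely stalls transcription, passage through the sorter is brief, and lysis is immediate, leaving little opportunity for that. The same cold limits any signalling from tumour cells in the mixed suspension. A few rapid responders such as FOS or EGR1 might be noisy, but they would not explain the pattern.

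Tumour cell carryover is also worth sizing up. Below 1% contamination, a transcript would need to be roughly 200 times more abundant in H1299 cells to produce a threefold rise. That could happen for a few genes that are nearly silent in fibroblasts, but is unlikely to account for a broad inflammatory programme.

I would read the list as a real fibroblast response to co-culture and go ahead. Choose genes by effect size, consistency and biological interest, checking any typically tumour-specific candidate against H1299 expression. The chilling and sorting give you no reason to redesign the experiment.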